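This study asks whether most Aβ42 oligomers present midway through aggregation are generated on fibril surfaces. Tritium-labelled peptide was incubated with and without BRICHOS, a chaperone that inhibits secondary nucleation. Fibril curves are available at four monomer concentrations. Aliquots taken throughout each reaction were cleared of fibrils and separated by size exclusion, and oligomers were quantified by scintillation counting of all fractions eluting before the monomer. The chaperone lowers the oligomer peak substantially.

The analysis will compare oligomer amounts with and without the chaperone. Such a comparison can mislead when oligomers are detected through an activity, such as membrane permeabilisation, because an inhibitor may silence species that have already formed. Here the measurement is radioactivity. Peptide in the oligomer fractions is counted whether it is active, inactive or bound to chaperone, so a lower count means less material, and the standard comparison applies.

We will subtract background and convert counts to peptide concentration using the label's specific activity. Each reaction will be evaluated at its own half-time, so that a delay is not mistaken for a reduction. We will then fit all concentrations globally to dO/dt = k₁m^p + k₂m^q·M − k₃O. Here O is oligomer concentration, p and q are reaction orders, and free monomer m and fibril mass M are constrained by the fibril curves.

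If lowering k₂ accounts for the decrease, consistent with the slowing of fibril formation, we will attribute the lost oligomers to secondary nucleation and report that route's fitted share with its uncertainty.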